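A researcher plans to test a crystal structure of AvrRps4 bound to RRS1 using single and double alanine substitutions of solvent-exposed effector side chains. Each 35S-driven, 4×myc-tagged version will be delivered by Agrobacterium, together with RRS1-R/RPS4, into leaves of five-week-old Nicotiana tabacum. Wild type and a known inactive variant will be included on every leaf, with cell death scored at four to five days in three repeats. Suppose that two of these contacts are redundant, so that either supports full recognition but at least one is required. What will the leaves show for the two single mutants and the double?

Redundancy predicts that each single mutant will trigger cell death like wild type, because the remaining contact supports full recognition. The double mutant has neither contact and should leave the tissue green, like the inactive variant.

A green patch could also arise if the double substitution stopped the protein folding or accumulating. That would require these side chains to be important for the effector's own structure, but they are solvent-exposed, and replacing two surface residues with alanine seldom destabilises a protein much. The myc tag allows accumulation to be confirmed on a routine blot. Strong 35S expression can mask a partial loss of binding, but here the singles are fully recognised anyway and the double lacks a required contact. Controls on every leaf account for differences in responsiveness between leaves.

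The prediction holds. At four to five days, across the three repeats, the wild-type patch and both single-mutant patches will be collapsed and necrotic, while the double-mutant and inactive-control patches will show no hypersensitive cell death.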